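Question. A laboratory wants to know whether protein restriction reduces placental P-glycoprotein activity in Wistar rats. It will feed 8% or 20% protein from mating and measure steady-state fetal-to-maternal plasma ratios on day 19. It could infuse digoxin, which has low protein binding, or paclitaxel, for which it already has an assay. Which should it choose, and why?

Model answer. The design treats passage across a whole tissue as a measure of one membrane. Wherever a parallel path exists, substances able to take it under-report changes at that membrane.

In mice, P-glycoprotein lies between two syncytial layers, and narrow, poorly permeant digoxin apparently avoids it by way of the gap junctions joining them. Rats share this architecture, so digoxin may make a real dietary effect look absent.

The laboratory should choose paclitaxel, whose bulk and lipophilicity should favour the route through the membrane. Because this extrapolates from mice, it should first confirm that an inhibitor clearly raises the rat fetal ratio. Paclitaxel is heavily bound, and diet can alter albumin, so maternal and fetal unbound fractions must be measured by equilibrium dialysis on each diet and used to calculate unbound ratios.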